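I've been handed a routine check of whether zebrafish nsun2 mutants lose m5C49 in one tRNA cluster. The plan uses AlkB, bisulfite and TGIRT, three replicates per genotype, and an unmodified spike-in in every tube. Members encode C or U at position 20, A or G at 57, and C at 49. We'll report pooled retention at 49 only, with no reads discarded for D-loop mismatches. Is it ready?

Uneven conversion could distort the comparison, but the spike-ins will show that. I do notice that unlike genes are pooled, which can let one member's misreading pass as another's signal.

That may well happen at position 20, where a modified U, probably acp3U, survives AlkB and often reads as C. To corrupt my answer, though, it would have to alter the base I'm scoring or decide which reads I keep. Every member has C49, and D-loop mismatches exclude nothing.

The plan can run as written. I'll calculate C/(C+T) at 49 for each replicate, confirm conversion from the spike-ins and compare the genotypes, without separating members or adding libraries.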